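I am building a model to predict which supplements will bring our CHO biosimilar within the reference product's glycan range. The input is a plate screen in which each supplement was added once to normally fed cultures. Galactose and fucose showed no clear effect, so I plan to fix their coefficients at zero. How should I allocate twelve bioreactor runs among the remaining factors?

Those zeros could exclude two useful factors, because sugars that fail as boluses over full glucose can work when they replace much of it. Before allocating reactors, rerun the plate. At every feed, swap 10, 21, 42 or 83% of the glucose mass for galactose, or 8, 17, 33 or 67% for fucose, alongside glucose-only controls. Lower the fraction if glucose runs out, and model glycans and titer against that fraction. Findings vary between labs, and ratio remains confounded with dose and timing, so also test matching additions over full glucose.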